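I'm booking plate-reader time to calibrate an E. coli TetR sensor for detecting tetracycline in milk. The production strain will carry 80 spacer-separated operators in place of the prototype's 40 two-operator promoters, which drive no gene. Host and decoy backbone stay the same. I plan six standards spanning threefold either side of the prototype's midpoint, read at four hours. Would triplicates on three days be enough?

The replicates can wait until you know where to put the standards. You are carrying a calibration between constructs because their site totals agree, although the DNA around the sites changes. Flanking DNA can alter how well a site retains its protein, perhaps, in a promoter, because polymerase keeps initiating there even without a gene. Any change in free TetR moves your curve. Here your standards could crowd onto the upper plateau, and three days of repeats would still leave the midpoint undetermined.

Taking tet operators out of promoters makes them better at sequestering TetR. Expect the production strain to respond to less tetracycline, with a higher blank and a smaller fold induction, by amounts that you will have to measure.

Book a range-finding day first. Run both strains and an empty-backbone control in your milk preparation, with blanks and dilutions reaching, say, a hundredfold below the old midpoint. Fit leak, amplitude, midpoint and steepness afresh, but report no midpoint if the curve is nearly flat. If you need the prototype's working range, try 10, 20 and 40 bare operators. Then schedule your three days around the chosen strain's own midpoint.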